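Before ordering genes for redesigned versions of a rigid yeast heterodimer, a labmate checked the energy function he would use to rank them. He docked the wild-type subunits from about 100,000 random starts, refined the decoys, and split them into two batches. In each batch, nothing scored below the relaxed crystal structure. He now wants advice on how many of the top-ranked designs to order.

Hold the order, because his ranking function may prefer a wrong binding mode. Both batches could have missed the same deeper funnel, and polishing their best poses cannot rule that out.

Have him redock the wild type using low-resolution replica exchange, where heating frees trapped poses. He needs four independent runs with three temperatures each. Refine all poses from the two cooler levels with interchain scores of +10 or less, and compare interface energies with identically refined natives. Proceed cautiously only if replicas keep binding and unbinding, runs converge, and the native remains clearly deepest.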